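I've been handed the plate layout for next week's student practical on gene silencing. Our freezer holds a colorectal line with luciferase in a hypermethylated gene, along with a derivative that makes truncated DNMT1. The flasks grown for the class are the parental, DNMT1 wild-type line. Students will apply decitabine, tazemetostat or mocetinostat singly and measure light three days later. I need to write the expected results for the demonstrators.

Do I have any reason to depart from the textbook answer? I would if the class were using the derivative. When DNMT1 is truncated and scarce, blocking EZH2 or class I HDACs can give tenfold induction or more from a promoter that remains methylated, probably because the protein no longer brings in its repressive partners well.

But these flasks hold the parental cells, with DNMT1 intact. The textbook answer stands, and methylation generally has to fall before this gene will respond much.

I'll lay out triplicate wells for vehicle, a decitabine dose series, 1 µM tazemetostat and 300 nM mocetinostat, plus medium-only blanks. At 72 hours, students will subtract the blank, correct for viable cells and divide treated signal by vehicle signal.

The answer sheet will say that decitabine should give the clearest rise, likely severalfold, and that the other two should give small or at most moderate changes. I won't promise exact values, since those depend on the locus. One cell line and the ordinary layout will do.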